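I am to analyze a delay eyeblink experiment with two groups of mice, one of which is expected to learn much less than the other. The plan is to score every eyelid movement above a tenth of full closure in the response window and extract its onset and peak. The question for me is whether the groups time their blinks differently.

That cutoff anecdotally catches random twitches, which might make my weaker group look mistimed. I'll plot amplitude against latency, then fit timing with and without trial amplitude as a covariate.

But adjusting could bury a real deficit, so I need each group's false share. I'll run the identical detector on stimulus-free recording, unscreened for stillness, and divide that rate by the cued rate.

If the weaker group's share is larger and adjustment narrows the gap, I'll report both fits, adjusted first. If the fits agree or false detections are scarce, I'll keep the unadjusted one.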